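Dear student,

A gut physiologist might assume that stimulating Piezo2-lineage cells is simply a way to test colon sensation. But when the whole lineage carries a drug-operated switch, female mice can develop fatal breathing trouble, probably because the lineage includes nerves serving the lungs.

An archaeologist might equally assume that human-type lipids in ancient dung prove a human source. Some such specimens contain mostly canine host DNA, possibly because dogs scavenged human waste. The mechanisms differ, but each investigator's criterion may cover more than its intended subject.

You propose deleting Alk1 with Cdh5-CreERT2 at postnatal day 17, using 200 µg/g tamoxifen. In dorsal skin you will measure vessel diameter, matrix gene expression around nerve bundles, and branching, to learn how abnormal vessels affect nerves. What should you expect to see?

Your criterion is Cdh5, your subject is endothelium, and your equivalent of the lung nerves or the dog is the perineurium surrounding each bundle. Expect its matrix gene expression to fall, which you could easily mistake for a consequence of bad vessels. Branching may change little, and these mutants die early. Those are particulars of Alk1, resting on thin evidence.

Perineurium expresses VE-cadherin and is recombined by your driver, so it loses Alk1 directly. Deleting Alk1 there while sparing vessels can reduce laminin and increase branching. Please add a Krt19-CreERT arm with a reporter, count branch points per labeled nerve against reporter-bearing controls, and match hair cycle stages. Check the follicles, which it also targets. Reserve any vascular explanation for a driver proven to leave perineurium intact.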